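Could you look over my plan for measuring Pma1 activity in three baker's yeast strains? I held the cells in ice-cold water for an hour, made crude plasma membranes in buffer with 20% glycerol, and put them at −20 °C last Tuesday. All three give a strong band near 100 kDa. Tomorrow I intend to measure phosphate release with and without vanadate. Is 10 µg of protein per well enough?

That hour in water starved your cells, which costs roughly 80% of Pma1 activity. Frozen storage alone costs about half, even with glycerol, and together they can leave nothing detectable despite strong bands. Any remaining vanadate response may be entirely oligomycin-sensitive background.

Regrow the strains, harvest without starvation, and assay on preparation day, when 10 µg should suffice. Run separate wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Calculate Pma1 as (total − vanadate rate) − (total − oligomycin rate), reporting values within replicate scatter as undetectable.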